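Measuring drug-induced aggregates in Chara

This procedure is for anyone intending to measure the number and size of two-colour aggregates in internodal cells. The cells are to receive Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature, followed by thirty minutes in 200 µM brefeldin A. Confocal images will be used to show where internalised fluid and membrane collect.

1. Confirm that the aggregates are the objects being scored, because this decides the loading method. When individual Chara endosomes are examined after a short warm pulse, over two fifths of those containing Alexa show no FM4-64. Co-labelling them takes 45 minutes on ice and roughly 40 minutes of chase at room temperature. Brefeldin A aggregates pool many vesicles and show little mismatch after the short pulse, so the ordinary schedule is adequate here.

2. Make up 2 mM Alexa 488 hydrazide and 10 µM FM4-64 in one solution. Have the drug solution ready as well, so that the transfer does not prolong the pulse.

3. Stain for 10 minutes at room temperature. This supplies enough of each marker to co-label the aggregates, and an ice step would only lengthen the procedure.

4. Rinse the cells and place them in 200 µM brefeldin A for 30 minutes. Keep to this dose and time, since they are the conditions under which good overlap is expected.

5. Acquire both channels with the same settings for every cell. Apparent size depends on gain and threshold, so changing either would make cells harder to compare.

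6. Outline the aggregates, and record their number, area and dye content. Expect the two labels to coincide well. If you calculate an intensity correlation, list it separately, because the presence of both dyes and their relative brightness are different properties.

7. Leave small, isolated puncta out of the analysis. Some may show a single colour, but after this pulse that does not demonstrate sorting or a second way into the cell, and it does not undermine the aggregate measurements.

8. Report the results as properties of brefeldin A aggregates, so that readers know which structures were scored. Use the same ten minute room-temperature pulse for every sample in the series.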